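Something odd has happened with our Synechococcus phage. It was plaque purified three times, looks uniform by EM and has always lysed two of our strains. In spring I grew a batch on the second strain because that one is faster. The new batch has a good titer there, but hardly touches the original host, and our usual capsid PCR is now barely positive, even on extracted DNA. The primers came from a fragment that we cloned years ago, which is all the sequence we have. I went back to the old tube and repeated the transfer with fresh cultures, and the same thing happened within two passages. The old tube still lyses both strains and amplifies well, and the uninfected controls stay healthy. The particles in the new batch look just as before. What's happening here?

Your old tube most likely contains two phages that look alike. One infects the original host and carries your PCR target, while the other takes over on the faster strain, leaving only a trace of the first. EM cannot separate similar cyanophages, and a second phage can survive even three rounds of plaque picking or enter later.

Less likely, infection induces a prophage in the second strain, which healthy controls would not exclude. A host range mutant or host modification of the DNA would not readily explain losing the PCR signal too.

- Plate the old stock on each host and test 10 to 20 well separated plaques from each by PCR and on both strains. PCR-negative plaques that lyse only the second strain would reveal the other phage, though positive plaques may still hold both. Include a tenfold template dilution to check for inhibition.
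- Sequence DNA from both lysates after nuclease treatment, which should settle it. Assemble de novo and inspect every viral contig. If the new genome appears, design primers for it and test the old tube and uninfected second strain. A positive old tube indicates a mixture, while positive cells point to a resident phage.
- Purify each phage through three rounds on its own host, using dilution to extinction if plaques are poor, and check with both PCRs. Resequence stocks that carry only one marker. If the markers stay together, report co-occurring phages.

Preserve the old tube, and grow your original phage on the original host. Attribute the host range to the stock for now and recheck it once the phage is pure, since lysis of the second strain may have belonged to its companion.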